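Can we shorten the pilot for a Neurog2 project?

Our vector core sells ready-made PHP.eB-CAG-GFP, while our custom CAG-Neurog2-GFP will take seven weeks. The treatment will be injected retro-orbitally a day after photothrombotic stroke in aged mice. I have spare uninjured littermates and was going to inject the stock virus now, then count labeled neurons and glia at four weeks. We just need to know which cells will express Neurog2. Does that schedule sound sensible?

Top answer

Wait for the custom virus, and put it into mice with strokes. Use the stock to practice injections.

Your shortcut changes two things that can decide the answer. Injury alters the endothelium that PHP.eB passes through, and can raise its share of reporter-labeled cells from a few percent to around half. Cargo can move it just as far: with NeuroD1, vascular labeling can nearly disappear within a week despite an unchanged capsid and promoter. Evidence beyond that particular design is thin, so you can't assume that the two effects will cancel for Neurog2.

The essential group is therefore aged photothrombosis mice given CAG-Neurog2-GFP retro-orbitally, one day after injury, at the full planned dose. Add GFP-only groups with and without stroke to separate injury from cargo. Neurog2 may alter cell identity, so include a lineage label independent of the virus.

Take tissue near days 3 and 7 as well as week four, or you may miss brief expression in vessels and astrocytes. Pair GFP with stains for Neurog2, neurons (NeuN), endothelium (CD31), astrocytes (GFAP), microglia and macrophages (Iba1), oligodendrocyte lineage cells (Olig2) and the entry receptor Ly6A.

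Keep separate tallies for the lesion core, its rim and the other hemisphere. Report densities with your percentages, since treatment may shrink the lesion.

For any later sorting, multiply the green cells recovered per mouse by the fraction belonging to your target type, then divide the cells you need by that product. That gives mice per pool. Do it separately for each virus and verify it on the cytometer. If green endothelium is rare, consider collecting all CD31-positive cells. Comparing whole green pools would confuse cell composition with treatment.

Finally, look for Neurog2 RNA and vector genomes in populations that seem unlabeled. Missing fluorescence alone can't distinguish changed entry from silencing, faint expression or cell death.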